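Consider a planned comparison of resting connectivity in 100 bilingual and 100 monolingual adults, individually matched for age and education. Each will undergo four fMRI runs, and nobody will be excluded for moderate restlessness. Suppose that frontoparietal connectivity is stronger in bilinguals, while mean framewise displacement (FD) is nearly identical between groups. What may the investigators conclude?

Unequal schooling, the familiar objection, is dealt with by the matching.

The evidence on motion, however, is agreement in a single statistic of a complex signal. Signals can agree in their mean while differing in their extremes and tempo, and these properties can have consequences of their own.

The two language groups might therefore move equally far on average but in different ways. This could create, enlarge or shrink the connectivity difference, so declaring it free of motion would be premature.

Mean FD establishes only similar average displacement. The investigators should also quantify each trace's spikiness, spectrum and autocorrelation, average all features across runs, and standardize them. They should compare the groups on the principal components and adjust for about five, adding more if permutation testing shows that the features predict residual connectivity. A difference that persists is robust to the measured motion features, although breathing and global signal differences remain possible explanations.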